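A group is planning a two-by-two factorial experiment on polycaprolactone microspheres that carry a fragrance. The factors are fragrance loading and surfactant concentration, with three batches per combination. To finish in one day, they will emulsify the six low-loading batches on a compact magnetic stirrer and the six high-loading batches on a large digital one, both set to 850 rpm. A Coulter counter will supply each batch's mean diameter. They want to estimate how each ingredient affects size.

The right allocation follows from how a batch acquires its size.

First, stirring breaks the organic phase into droplets, which harden into spheres. The agitation depends on the setting, but possibly also on the motor, magnetic coupling and plate design. Each machine therefore contributes its own multiplier to the diameter.

Second, logarithms turn multipliers into sums. Code loading L, surfactant P and machine M as 0 or 1. The natural log of a batch's mean diameter is then

y = b + aL + cP + dLP + sM + error.

Third, insert the proposed allocation, in which M always equals L:

y = b + (a + s)L + cP + dLP + error.

An ordinary factorial analysis will label a + s as the loading effect. Two models at matching settings can give diameters about a third apart, so s could be near 0.3, enough to invent or erase a useful effect.

Fourth, notice that s never enters the scatter among replicates. Excellent repeatability merely gives a precise estimate of the sum. Bounding s by assuming that diameter scales as 1/rpm also fails, because that assumes the machines differ only in speed.

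Fifth, break the equality between M and L. The simplest way is to make all twelve batches on one stirrer, with the same vessel and bar, even if it takes two days. Then s cancels from every comparison. If both machines are needed, replicate all four recipes on each and fit y = recipe + stirrer + recipe × stirrer, using batches as replicates. Check each ingredient's effect within each machine, and report it separately wherever it differs.

Finally, if the original plan has already been run, repeat at least one recipe on the other machine. That estimates s for that recipe. Until then, state that loading and stirrer changed together.

The evidence for the size of s is sparse and does not say which machine will give larger spheres. Only making the same recipe on both will tell.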